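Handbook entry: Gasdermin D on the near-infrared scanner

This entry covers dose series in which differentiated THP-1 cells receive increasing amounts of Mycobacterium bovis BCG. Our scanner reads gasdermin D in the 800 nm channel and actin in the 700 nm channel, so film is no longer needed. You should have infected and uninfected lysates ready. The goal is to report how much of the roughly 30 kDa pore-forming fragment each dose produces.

1. Treat spare differentiated cells with LPS (100 ng/mL, four hours), then nigericin (20 µM, 30 minutes), and lyse them. This supplies authentic pore-forming fragment.
2. Run this standard beside your samples on a 12% Bis-Tris gel, resolving 1–2 kDa differences. Mycobacteria can yield two bands here, and different antibodies recognize both, so neither size nor a second antibody identifies yours.
3. Scan below saturation to keep the bands distinct.
4. Box only the band level with the standard, and divide by actin. Including its neighbor inflates the result. Limited evidence favors the upper band, so check alignment every time.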